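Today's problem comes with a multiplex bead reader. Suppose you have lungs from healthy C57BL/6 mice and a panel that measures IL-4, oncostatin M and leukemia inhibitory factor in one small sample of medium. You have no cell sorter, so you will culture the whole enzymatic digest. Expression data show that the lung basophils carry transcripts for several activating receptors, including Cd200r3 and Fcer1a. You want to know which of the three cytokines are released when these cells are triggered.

Most of you would add Ba13, the antibody against CD200R3, and come back tomorrow. It activates other basophil preparations, after all. In lung digests, however, 1 µg/mL can leave all three cytokines at baseline even though the cells are responsive. Nobody knows whether digestion damages the epitope, crosslinking is too weak, or lung cells signal differently. Your beads cannot detect what was never released.

So trigger FcεRIα instead, with the antibody MAR-1, and harvest at three hours. Background is lower then, and you catch leukemia inhibitory factor, which is no longer elevated at 24 hours.

Here are the steps. Perfuse and mince the lungs. Digest them for 45 minutes at 37°C in supplemented DMEM with 1.6 mg/mL collagenase IV and 100 µg/mL DNase I, passing the tissue through an 18-gauge needle at 30 minutes. Filter at 70 µm and lyse the red cells. Put one million cells in each well of a 96-well plate, in about 200 µL of DMEM with serum. You need no enrichment, IL-3 priming or IgE loading. Set up unstimulated wells, isotype wells and wells with MAR-1 at 1 µg/mL. Three hours later, collect the supernatants and run your panel. If persistence interests you, keep separate wells for 24 hours.

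Look first for IL-4 above isotype, which is your evidence of activation. Then use flow cytometry to look for other cells bearing FcεRIα, especially c-Kit-positive mast cells. Remember that MAR-1 also binds some Fcγ receptors and that neutrophils transcribe oncostatin M, so naming basophils as the source takes depletion or purification.

The evidence for this antibody difference is thin, and laboratories do not all agree. Check it by putting Ba13 beside MAR-1 on your first plate. If only MAR-1 works, question the other stimulus before you question your cell numbers or your reader.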